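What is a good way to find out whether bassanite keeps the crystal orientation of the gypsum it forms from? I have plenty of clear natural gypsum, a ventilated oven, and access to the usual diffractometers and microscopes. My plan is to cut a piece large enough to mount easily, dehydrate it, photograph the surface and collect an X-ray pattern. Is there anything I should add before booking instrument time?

Add a sample ground to micrometre size before it goes into the oven, because starting size can reverse your answer.

Even a piece 1–2 mm across gives essentially random bassanite in bulk, while keeping its shape and growing neatly aligned surface needles. The likely explanation is that surface water escapes, allowing an oriented solid-state change, whereas internal water stays behind and recrystallizes the material from solution. Ventilation does not help the interior. Your photographs would exaggerate the alignment, and your X-rays would miss it.

Here is a workable procedure:

1. Prepare powder passing a 35 µm sieve, along with some millimetre pieces. Weigh both and heat them at 130 °C for one hour.
2. Reweigh them and divide the percentage lost by 15.7 to estimate conversion. A loss close to 20.9% means soluble anhydrite, which quickly returns to bassanite in air. Use dry nitrogen for storage.
3. Suspend the powder in absolute ethanol and drop it onto carbon-coated TEM grids. Collect diffraction immediately from multiple grains and areas. A porous grain, formerly one crystal, that still gives single-crystal spots is evidence of inheritance, or topotaxy.
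4. Keep exposure under about 3,000 electrons/Å². If weak h0l reflections with odd l vanish, you have made insoluble anhydrite. Fresh rings could be CaO, so index them.
5. Collect area-detector frames from the pieces every 5° around a full turn, and compute pole figures. Expect them to be nearly featureless.
6. Heat a spare piece for 30 minutes at 100 °C and look through it under a light microscope. Cavities and jumbled fibres point to trapped water.

Report your cell setting, since the direction expected to become bassanite's c-axis is [101] in I2/a but [100] in C2/c. Proving that relationship requires the parent's orientation as well. Evidence on size is limited, so finding the changeover would take a range of thicknesses examined with a single technique.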